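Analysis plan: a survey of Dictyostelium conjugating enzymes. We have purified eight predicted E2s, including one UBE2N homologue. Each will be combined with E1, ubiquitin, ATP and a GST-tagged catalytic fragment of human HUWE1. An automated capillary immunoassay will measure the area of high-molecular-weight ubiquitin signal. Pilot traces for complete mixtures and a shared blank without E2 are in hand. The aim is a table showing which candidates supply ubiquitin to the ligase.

Signal above the blank will not be enough to score transfer, because the blank removes a candidate's physical presence along with its chemistry. Truncated HUWE1 can form polyubiquitin with an unchargeable E2 variant while the blank stays clean. Support for this is sparse, but replication would not reveal the error, so each candidate will have its own inactive control.

1. We will test charging with 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP in magnesium-containing buffer for up to ten minutes at room temperature. Ligase and partner proteins will be excluded because they can deplete the thioester. A positive is a reduction-sensitive shift of about 8.5 kDa on a nonreducing gel.
2. We will replace each catalytic cysteine with alanine, avoiding serine because it can accept ubiquitin. Mutants will be purified like their parents and confirmed to be folded and unchargeable.
3. The primary comparison will be wild type against mutant at equal concentration, using reduced samples. Reactions lacking E1, E2, ligase or ATP will accompany them, but mutants take priority over further omissions if capillaries run short.
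4. Where a compatible RING ligase is available, both forms will also be tested with it, since it depends on E2 chemistry.
5. The UBE2N homologue will undergo ligase assays with and without its variant partner, whose effect is not consistent across systems. We will inspect for monoubiquitination and free chains, including di-ubiquitin near 17 kDa, before scoring it inactive.

The table will say "transfer supported" only when a candidate charges and the product requires its cysteine. If the mutant also yields product, the entry will be "unresolved", and we will try shorter incubations, lower concentrations or full-length ligase. Candidates with omission data alone will be listed as "preparation required, catalytic role untested".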